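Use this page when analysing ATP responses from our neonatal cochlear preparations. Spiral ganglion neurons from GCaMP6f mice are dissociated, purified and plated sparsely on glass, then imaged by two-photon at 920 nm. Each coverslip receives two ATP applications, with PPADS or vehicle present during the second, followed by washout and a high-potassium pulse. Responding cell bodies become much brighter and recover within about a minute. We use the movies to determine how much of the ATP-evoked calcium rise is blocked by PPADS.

Treat the brightening as calcium and use the standard cell-by-cell analysis. Work on excised cochlear epithelium needs an extra control, because that tissue can brighten without indicator, presumably when ATP shrinks its supporting cells. The resulting signal resembles calcium in both duration and PPADS sensitivity, so damage responses there must be compared with identical lesions in indicator-negative tissue. These coverslips carry isolated neurons and no epithelium, so that comparison is unnecessary.

1. Register the frames and reject movies with focus jumps. Perfusion can move a cell out of the thin optical section.

2. Outline the cell bodies that respond to high potassium. This identifies viable neurons without selecting them for their ATP response.

3. Subtract the signal from nearby bare glass in every frame. Any background left in the baseline would make fractional changes too small.

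4. Define F₀ as the mean over the 30 seconds preceding each application, and compute (F − F₀)/F₀. Normalising reduces differences due to GCaMP expression.

5. Score a neuron as ATP-responsive if its first response passes three baseline standard deviations and then falls. Keep it in the analysis even if its second response vanishes, or you will discard the most strongly blocked cells.

6. Divide each responsive neuron's second peak by its first to obtain R. Each cell then serves as its own reference.

7. Average R by coverslip, and then by treatment within each culture. Neurons that share a dish are not independent replicates.

8. Calculate percentage inhibition as 100 × (1 − R with PPADS / R with vehicle). The vehicle term accounts for desensitisation and rundown between applications.

9. Report the mean and confidence interval across independent cultures as inhibition of the ATP-evoked calcium signal. GCaMP responds nonlinearly, so this percentage describes the signal and should not be quoted as a change in concentration.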